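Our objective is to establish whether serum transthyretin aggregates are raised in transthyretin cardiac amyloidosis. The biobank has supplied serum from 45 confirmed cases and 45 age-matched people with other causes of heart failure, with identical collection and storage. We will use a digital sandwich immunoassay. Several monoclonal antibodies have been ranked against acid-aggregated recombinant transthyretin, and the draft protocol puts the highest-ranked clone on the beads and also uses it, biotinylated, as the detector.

Taken at face value, readings from the draft protocol could count normal transthyretin as aggregate. The healthy protein is an abundant tetramer, so a captured molecule can still offer spare epitopes to the same clone. Both groups could then read high, hiding a real difference. A ranking on recombinant aggregates says nothing about that background.

The antibody pair will therefore be settled as follows.

1. We will build a second sandwich that captures transthyretin in any conformation and detects an epitope buried until the protein unfolds.
2. Both sandwiches will be run on the same ten case sera and ten control sera, alongside blanks.
3. Selection will rest on group separation and on how closely controls approach the blank. Lower absolute signal will not count against a pair.
4. The chosen assay will be locked and evaluated on the remaining sera, with and without normalisation to total protein.

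This approach is borrowed from p53, and the pilot must show whether it transfers. Unfolded monomers may also be detected, so we will image pulled-down material at super-resolution and compare cluster sizes with denatured monomer.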